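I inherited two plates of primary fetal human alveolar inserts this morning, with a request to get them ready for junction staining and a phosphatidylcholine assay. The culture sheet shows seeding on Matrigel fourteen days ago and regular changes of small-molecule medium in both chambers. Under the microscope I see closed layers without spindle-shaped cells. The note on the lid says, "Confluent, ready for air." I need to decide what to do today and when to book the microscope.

Is there any reason to hold off? There would be if these sheets had just closed, around day 3. In this system, HTII-280+ type II cells build up after confluence, and moving to air that early leaves fewer of them. But these plates have already spent fourteen days under medium. The population has had its time to grow and should be near its peak. Another submerged week would risk a decline, so I will follow the note and lift today.

I will fix one insert for a baseline HTII-280 count, since lots can differ, and keep a few submerged as age-matched controls. For the rest, I will draw off the apical medium and supply the same formulation from below, changing it every two to three days.

Seven to fourteen days of air puts the harvest on days 21–28, so I will book the microscope for a week from today. Parallel inserts will go for phosphatidylcholine. Homogenates will tell me about content, and I will collect apical washes if secretion also matters.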